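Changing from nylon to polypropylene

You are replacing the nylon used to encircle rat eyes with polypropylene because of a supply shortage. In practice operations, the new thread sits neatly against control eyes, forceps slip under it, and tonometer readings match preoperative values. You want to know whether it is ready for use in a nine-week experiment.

Tie control loops with obvious gaps above the conjunctiva, and pilot them for at least five weeks first. With nylon, a flat loop can pass both of your checks and still cause lasting hypertension within three to five weeks, even in mature eyes. The cause is unknown, so do not assume that polypropylene avoids it. Redo any loop whose gaps vanish as you finish the knot. Take awake pressures weekly at a set time throughout, and accept controls by a rule fixed beforehand, such as at least 80% of readings below 20 mmHg.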